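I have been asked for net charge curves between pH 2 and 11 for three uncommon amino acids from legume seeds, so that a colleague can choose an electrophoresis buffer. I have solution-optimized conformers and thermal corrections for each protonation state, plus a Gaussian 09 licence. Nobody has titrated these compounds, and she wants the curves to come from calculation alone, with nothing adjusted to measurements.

Those curves depend on absolute pKa values, and my habitual IEF-PCM with UAKS cavities could shift them about two units high. Density escapes the cavity, so I'll use D-PCM with explicit compensation: `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Without that last keyword, the gain of roughly half a unit to one unit disappears. I won't enlarge the basis. Computing water and hydronium identically, I'll take pKa = ΔG/1.364 − 1.74 for proton transfer to water (kcal/mol, 298 K, 1 M). The evidence is narrow, so I'll check known analogues first.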